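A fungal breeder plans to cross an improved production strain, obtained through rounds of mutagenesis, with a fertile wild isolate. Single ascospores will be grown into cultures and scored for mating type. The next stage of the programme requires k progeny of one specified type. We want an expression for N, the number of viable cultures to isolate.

Measure the wanted type's frequency among unselected progeny of this very cross before choosing N. The reason follows from how a culture comes to be counted.

Meiosis supplies the two alleles equally, but a spore enters the data only if it matures, germinates and grows. Let u be the recovery probability for the wanted type and v that for the other. The wanted fraction is then p = u/(u + v), and the familiar N = 2k assumes u = v. Equal representation fails in Trichoderma reesei RutC30 crossed with the wild-derived A2, where MAT1-2 makes up about a quarter of the progeny, for reasons still unidentified. Another pair may be skewed differently or not at all.

Selecting on performance adds a further filter. In that same cross, high secretors are richer in MAT1-2 than the population they came from, so they give the wrong p.

To estimate p, collect every germinating ascospore from a few plates. Type n of them, with n about 100, together with both parents. If x are of the wanted type, f = x/n, and an approximate 95% binomial interval is f ± 1.96√[f(1 − f)/n].

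If the interval excludes 0.5, set p = f. This reveals a skew without explaining it. If the interval includes 0.5, set p to its lower limit, since a departure of around ten percentage points can hide in a sample this small.

The number of wanted progeny among N cultures is binomial, with mean Np and variance Np(1 − p). The average requirement is therefore N = k/p. For about 95% assurance at that p, require

Np − 1.645√[Np(1 − p)] ≥ k.

For k = 40 and p = 0.25, the average requirement is 160 and the assured one about 200. Insert your own p and isolate the smallest N that satisfies the inequality.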